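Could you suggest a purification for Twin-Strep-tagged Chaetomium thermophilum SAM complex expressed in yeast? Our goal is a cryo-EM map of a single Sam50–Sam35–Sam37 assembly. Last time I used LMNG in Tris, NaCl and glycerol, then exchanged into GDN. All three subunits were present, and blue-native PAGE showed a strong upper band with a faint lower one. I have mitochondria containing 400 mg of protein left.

Put 200 mM arginine in every buffer from extraction through affinity elution. Your upper band probably contains artificial dimers, which SAM forms through exposed barrel edges in ordinary detergent buffers. Sorting them out later wastes protein, and arginine is not known to reverse pairing, so timing matters most.

Work cold and adjust the pH after adding arginine.

1. Suspend membranes at 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Then add LMNG to 2% and mix for 1.5 hours.
2. Clarify and bind to Strep-Tactin. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN.
3. Elute with that buffer plus 2.5 mM desthiobiotin.
4. Drop the arginine for size exclusion, using 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate to 5–6 mg/mL.

Process a small arginine-free portion alongside. Compare the concentrates by blue-native PAGE, looking for a shift toward the lower band, which will probably be incomplete. Verify all three subunits by SDS-PAGE.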